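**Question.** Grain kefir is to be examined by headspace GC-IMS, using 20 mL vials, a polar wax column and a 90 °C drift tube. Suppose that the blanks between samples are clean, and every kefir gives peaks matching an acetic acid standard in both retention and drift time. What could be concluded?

**Model answer.** Carryover from the standard is excluded by the clean blanks.

The identification rests on shared coordinates, which can deceive if another ingredient travels with the target. On 5%-phenyl columns, ethyl acetate and diacetyl can imitate three acid peaks while even 700 mg/L of acid goes undetected. Experience varies between labs, so users of those columns should check all three standards and an equally acid-rich, low-yeast product.

That imitation requires coelution, however, and this column is wax. A polar phase holds acetic acid far longer than either aroma compound, so both will have left before it emerges. The usual reading stands: assign the peaks to acetic acid on the strength of the match.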